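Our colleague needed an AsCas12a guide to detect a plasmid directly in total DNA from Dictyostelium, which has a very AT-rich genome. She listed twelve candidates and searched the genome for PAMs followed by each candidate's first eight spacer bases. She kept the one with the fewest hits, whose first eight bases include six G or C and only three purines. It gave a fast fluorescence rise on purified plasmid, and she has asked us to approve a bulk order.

The time Cas12a loses in background DNA depends on how long it stays at each PAM-plus-seed match, as well as on how many there are. Equal counts can therefore hide severalfold differences in slowdown. In an AT-rich genome, minimizing hits also favors GC-rich seeds, which may linger longer, although that mechanism is unproven. The order should wait.

She should rank all twelve by those eight bases, read on the guide strand. Seeds with at least five A or G come first, and low GC decides among them. Pyrimidine-rich seeds go last, particularly those full of U. Hit counts remain a secondary consideration, mainly for abundant repeats.

This rule is untested in such a biased genome, so she should compare the top few with her original pick. That means triplicates with and without plasmid-free Dictyostelium DNA at the working concentration, subtracting no-target controls and timing each rise to half plateau. Dividing the half-time with genomic DNA by the half-time without gives the slowdown. The guide to order is the one that is quickest with genomic DNA present.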